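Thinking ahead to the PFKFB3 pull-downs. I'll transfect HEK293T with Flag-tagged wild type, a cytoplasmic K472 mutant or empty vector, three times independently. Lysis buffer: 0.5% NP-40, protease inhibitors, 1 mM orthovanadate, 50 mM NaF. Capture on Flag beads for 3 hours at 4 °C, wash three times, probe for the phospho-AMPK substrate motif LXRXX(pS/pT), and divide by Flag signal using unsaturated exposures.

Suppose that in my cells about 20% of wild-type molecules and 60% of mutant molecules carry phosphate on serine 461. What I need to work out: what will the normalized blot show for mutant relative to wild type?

The motif signal follows the amount of phosphorylated PFKFB3 in the band, and Flag follows the total. Dividing one by the other removes differences in expression and recovery, leaving a value proportional to the fraction phosphorylated. That gives 0.60/0.20, or 3.

The antibody recognizes a motif, so could it be reading something besides serine 461? The sequence there, LMRRNS, has leucine at −5 and arginine at −3, an exact match. Antibodies of this kind strongly prefer the phosphorylated form, so unmodified protein should contribute little, and phosphates in other sequence contexts should be recognized poorly. K472 is eleven residues away, outside the motif, so the mutation should not alter the epitope on a denaturing blot.

Any background shared by the two proteins would only compress the ratio. As a rough illustration, background equal to a quarter of the wild-type serine 461 signal would give 65/25, or 2.6. Even background as strong as the whole wild-type signal would leave 80/40, or 2. Hiding the difference would take another well-recognized site that dominates the signal or changes in the opposite direction, and I have no reason to expect one.

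The handling should preserve the difference. Fluoride and the cold limit serine phosphatase activity during capture, and a similar fractional loss from both samples leaves the ratio intact. Unsaturated exposures keep the densitometry usable, and the empty-vector lane should be essentially blank at the PFKFB3 position, around 60 kDa.

With wild type set to 1 in each transfection, the mutant should show about three times the normalized phospho-motif signal, seen as a clearly darker band for the same amount of Flag.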